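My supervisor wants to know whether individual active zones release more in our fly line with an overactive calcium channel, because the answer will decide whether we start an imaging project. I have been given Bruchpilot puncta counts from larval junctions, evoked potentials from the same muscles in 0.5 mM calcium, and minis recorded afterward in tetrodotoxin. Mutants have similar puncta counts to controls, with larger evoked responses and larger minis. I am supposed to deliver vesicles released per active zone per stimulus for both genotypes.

I should measure quantal size from low-calcium evoked responses before calculating anything per active zone. The requested number is quantal content divided by puncta count, so any error in the size of one quantum passes straight into our decision. Minis from hyperexcitable terminals can remain enlarged in tetrodotoxin, probably because some contain several vesicles. Using them could lower the mutant estimate by roughly 40% and hide the very increase we are looking for. Neither medians nor calcium-free minis would reliably rescue it.

I will need fresh larvae.

1. I will record each muscle's mean evoked amplitude, V, at 0.5 mM calcium.
2. Leaving out tetrodotoxin, I will drop calcium to around 0.14 mM and adjust until roughly 80% of trials fail. This must be done genotype by genotype, since the mutant may require 0.1 mM or below before its successes are mostly single vesicles.
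3. I will stimulate well above threshold several hundred times, keeping about 100 responses with the correct latency.
4. I will locate the center of the first amplitude peak beyond the failures and use it as q.
5. I will compute m_low = ln(trials/failures). The mean low-calcium response, zeros included, divided by m_low should be near q. A higher figure would hint at non-independent release. I will also check that less calcium gives more failures and fewer large responses without shifting the peak.
6. Provided resting potential and input resistance are comparable across salines, I will compute m = V/[q(1 − V/D)], where D is reversal minus resting potential.
7. I will divide m, the working-calcium value, by that junction's puncta count.

The multivesicular explanation rests on indirect evidence, so I cannot simply borrow the control q. If the mutant's first peak matches its minis, the existing data will do. If it matches control minis instead, the simple ratio would have understated release per active zone.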